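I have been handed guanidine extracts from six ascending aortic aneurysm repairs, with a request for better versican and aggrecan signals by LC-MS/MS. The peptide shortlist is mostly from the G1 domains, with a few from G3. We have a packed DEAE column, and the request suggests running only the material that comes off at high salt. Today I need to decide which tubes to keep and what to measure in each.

My G1 peptides belong in the unfractionated extract. Proteases in aneurysm wall release G1 from the glycosaminoglycan-bearing core, and those fragments elute too early to reach the high-salt pool. The roughly threefold overall proteoglycan gain will not make up for that. At equal loading, signal changes by about f/p, the recovered share of molecules containing my peptide divided by the recovered share of total protein. For G1, I expect a ratio below one.

I will dialyse into 150 mM NaCl at pH 7.5 and set an aliquot aside before loading. Then I will save the flow-through and both peaks, near 250–600 mM and 650–900 mM, and deglycosylate and trypsinise everything identically.

Next I will sum intensities in 50-residue bins and plot log2(late peak/extract) along each protein. G3 tends to climb while G1 drops, so protein totals could look flat. The G3 gain is uncertain, and I will check it in these matched samples before relying on it. I will report G3 separately, since it counts both intact molecules and C-terminal fragments.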